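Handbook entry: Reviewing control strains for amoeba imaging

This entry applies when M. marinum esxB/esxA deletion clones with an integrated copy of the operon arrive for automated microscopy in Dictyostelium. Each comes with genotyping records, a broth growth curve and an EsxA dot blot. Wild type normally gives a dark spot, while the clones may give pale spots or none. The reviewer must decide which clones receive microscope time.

Marking spotless clones as failures could discard controls that grow like wild type, because growth apparently needs less EsxA than antibodies reveal.

1. Retain every genetically correct clone with normal broth growth, since spot intensity cannot rule out rescue.
2. Nominate two or three beforehand and report each, to prevent biased selection.
3. Image them beside wild type and mutant in at least three independent infections, because evidence for rescue without signal is sparse.
4. Score fluorescence fold changes at a preset time as (clone − mutant)/(wild type − mutant). Provisionally expect about one, meaning full rescue.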